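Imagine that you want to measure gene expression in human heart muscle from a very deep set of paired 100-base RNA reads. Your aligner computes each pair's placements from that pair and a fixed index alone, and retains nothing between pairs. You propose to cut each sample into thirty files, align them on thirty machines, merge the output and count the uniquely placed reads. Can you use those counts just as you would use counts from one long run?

Yes, you can, and it is worth seeing why, because a very similar plan deserves a different answer.

If you sent these thirty files through HISAT2 2.1.0 on its default settings, some reads that have several placements in one long run would come back as unique. You would get one or two percent more unique reads and lose up to around a tenth of your secondary alignments. Your alignment rate would scarcely move, and you would have no grounds for calling the result more accurate. With that program, you would keep the sample together or make sure that your expression results survived the cutting.

Now look at what our aligner uses. It sees one pair and an index that never changes. Whether that pair comes first in a small file or last in an enormous one, the evidence for placing it is identical. A file boundary has no way to affect whether it maps once or several times.

So you proceed in the ordinary way. First, cut the reads at complete records, keeping the two mates of every pair in matching files and in the same order. Second, give all thirty machines the same program version, index and options. Third, confirm that every job finishes, since a failed job will cost you reads with any aligner. Fourth, merge the alignments for each sample, sort them as your counting program requires, and check that all the input pairs are accounted for. Finally, apply your usual uniqueness filter and count reads per gene.

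You do not need an extra full-length run to justify any of this, because you already know that the program handles each pair independently. Use your thirty machines, and analyze the counts as you normally would.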